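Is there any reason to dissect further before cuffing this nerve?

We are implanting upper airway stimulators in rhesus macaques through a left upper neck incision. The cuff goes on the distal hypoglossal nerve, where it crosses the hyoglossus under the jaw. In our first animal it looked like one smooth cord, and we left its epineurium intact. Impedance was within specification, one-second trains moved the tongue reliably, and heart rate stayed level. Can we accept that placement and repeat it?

Readings like yours arise when current from the cuff excites motor axons and the tongue muscles contract. Impedance tells you that the electrical path is sound, while the movement tells you that you are reaching the intended nerve.

A smooth cord can mislead when another nerve shares its covering. That happens with the rhesus cervical vagus, where the sympathetic trunk runs alongside and sometimes merges with it. Surgeons working there need to separate the two before cuffing, then use 30-second trains to look for slowed breathing, treating a rising heart rate as possible sympathetic capture.

Your site is on the hyoglossus, well forward of the carotid sheath, and the sympathetic trunk does not accompany the nerve there. Opening the epineurium would only add a risk of tongue weakness. Brief trains are also appropriate, because skeletal muscle responds almost immediately.

Accept the placement and use the same technique next time. Preserve the epineurium, avoid compression, provide strain relief, and record impedance and the threshold for tongue movement before closing. Recheck both after healing.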